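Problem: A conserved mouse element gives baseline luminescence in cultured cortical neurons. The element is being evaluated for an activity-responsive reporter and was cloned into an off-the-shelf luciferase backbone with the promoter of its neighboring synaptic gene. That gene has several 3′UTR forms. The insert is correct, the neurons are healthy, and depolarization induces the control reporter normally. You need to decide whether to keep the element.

Possible cause: The element may increase cleavage at a weak polyadenylation site without increasing transcription. A backbone carrying the highly efficient SV40 site conceals this, however many replicates you run. Support for the mechanism is narrow, so test it directly in neurons.

Remedy: Remove the SV40 site and insert about 100 base pairs surrounding the gene's proximal site, including processing elements on both sides. Retain the native promoter. Assay old and new backbones, each with and without the element, in equimolar amounts. Calculate the element's fold change in each. The SV40 value estimates transcription, the proximal value gives net output, and proximal divided by SV40 estimates processing. Do not mistake a falling SV40 value for an output gain.

Verification: Using linearized plasmids, look for reduced read-through past the proximal site by RT-qPCR, and exclude changes in half-life or start site. Then perturb the chromosomal element in resting and depolarized neurons. Measure the ratio of long isoform to total mRNA as well as the total, which may stay level during an isoform switch.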